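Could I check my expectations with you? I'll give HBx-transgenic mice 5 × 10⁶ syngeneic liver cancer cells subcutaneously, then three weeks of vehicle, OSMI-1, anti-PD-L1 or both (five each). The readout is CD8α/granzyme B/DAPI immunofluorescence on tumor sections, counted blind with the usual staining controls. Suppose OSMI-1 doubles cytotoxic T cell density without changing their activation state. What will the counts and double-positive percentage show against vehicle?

DAPI gives you all the nucleated cells, CD8α picks out the cytotoxic T cells, and granzyme B shows which of those are armed. So the double-positive count is the CD8 count multiplied by the fraction expressing granzyme B, and you're doubling the first while holding the second steady.

That means CD8α-positive cells per mm² should be about twice the vehicle value, and so should double-positive cells per mm². The percentage depends on what you divide by. Out of CD8α-positive cells, it should be unchanged. With made-up numbers, 30 double-positives among 100 CD8 cells becomes 60 among 200, which is 30% both times. Out of all DAPI nuclei, it should roughly double, provided overall cellularity stays similar, and that rise would simply reflect having more T cells.

I'd report density alongside the percentage of CD8 cells expressing granzyme B, averaging fields within each mouse so that n is five. Allowing for scatter between animals, you should see the first double and the second stay flat.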